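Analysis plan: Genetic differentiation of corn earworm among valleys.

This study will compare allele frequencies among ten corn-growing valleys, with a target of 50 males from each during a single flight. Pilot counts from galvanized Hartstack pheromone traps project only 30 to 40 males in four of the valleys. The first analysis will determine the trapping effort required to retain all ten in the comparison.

Effort will be estimated for traps with cone and collector wrapped in white cheesecloth, leaving the openings clear. Males apparently use brightness contrast alongside pheromone, so counts from bare wire probably understate the attainable sample.

Because gains range unpredictably from modest to severalfold, we will first run replicated pairs of wrapped and bare traps with identical lures, reversing positions nightly. We will compare counts and shares of each pair's nightly total. Pilot projections will be scaled by a conservative local estimate of the gain, with spare traps available because isolated traps may respond differently.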